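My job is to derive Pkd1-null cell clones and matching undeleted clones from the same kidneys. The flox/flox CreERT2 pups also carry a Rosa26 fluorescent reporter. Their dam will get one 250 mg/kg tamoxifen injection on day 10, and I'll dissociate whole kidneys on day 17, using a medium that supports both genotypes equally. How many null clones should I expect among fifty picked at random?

The obvious fear is that mutant cells will be lost in culture, but this medium favours neither type. My yield really hangs on the starting frequency, and I'm tempted to borrow that from younger animals or from a marker gene. Efficiency at one stage or one site in the genome needn't hold at another, as the conditions for the reaction may differ.

Pkd1 is a case in point. Its measured deletion through milk is close to 30% on day 2, but around 1-2% by day 10, an unexplained drop well beyond dilution by growth. Rosa26 reporters may show no such drop, so plentiful fluorescence could falsely reassure me. And a null cell needs both alleles deleted. At 1% of alleles, fifty clones would most likely include none, and I might wrongly decide that null cells can't be cloned.

I'll ask to move the injection to day 2, and measure Pkd1 in pilot kidneys for both dates before plating anything. For day 10, I'll load enough droplet PCR wells to see 100 recombined copies at 1% deletion. Merely counting the loss of the floxed segment could shortchange either group, as the excised piece may survive as a circle. I'll therefore use a calibrated junction assay at both ages, and set the number of clones from that.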